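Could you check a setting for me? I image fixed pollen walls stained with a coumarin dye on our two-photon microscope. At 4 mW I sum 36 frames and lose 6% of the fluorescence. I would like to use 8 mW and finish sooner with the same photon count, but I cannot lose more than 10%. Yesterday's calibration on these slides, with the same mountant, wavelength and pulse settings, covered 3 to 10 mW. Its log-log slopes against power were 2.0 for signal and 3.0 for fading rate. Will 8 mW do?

A hasty answer would approve 8 mW because the exposure is shorter, overlooking how much more each frame bleaches. The familiar calculation, with signal following power squared and bleaching following power cubed, is the right one here.

That calculation misleads when the cube is simply assumed. Fixed, mounted DAPI near 590 nm, for example, appears to have a bleaching exponent above 1 but no higher than 2. Your exponents were measured on your own preparation across both powers, so use them as they stand.

Doubling power gives 2^2 = 4 times the signal per frame, so you need nine frames. Each bleaches 2^3 = 8 times as fast, making the dose per finished image 8/4 = 2 times as large. With exponential fading, you lose 1 − 0.94^2, or about 12%, which exceeds your limit.

Use 6 mW instead. You will need 36/1.5^2 = 16 frames, the dose will rise 1.5 times, and the loss will be about 9%. Inspect the first finished image for signal loss and structural damage, then run the batch.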